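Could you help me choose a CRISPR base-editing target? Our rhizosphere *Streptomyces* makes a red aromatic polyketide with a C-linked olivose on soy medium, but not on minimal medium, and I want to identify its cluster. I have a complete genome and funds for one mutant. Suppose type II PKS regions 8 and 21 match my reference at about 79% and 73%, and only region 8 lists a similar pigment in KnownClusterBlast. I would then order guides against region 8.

Hold the order, because those figures leave both regions in play. In *Streptomyces*, the actual producer can be behind on all core genes even though the other cluster alone has a chemical relative's pathway among its top hits. This doesn't turn out alike in all labs, so check before spending your one mutant.

Start by trying the olivose as a pointer. Query the full genome by tblastn with characterized olivose pathway enzymes and C-glycosyltransferases. If the strongest hits lie with a ketosynthase, chain length factor and acyl carrier protein in only one region, take it as your working hypothesis for both backbone and sugar. If both regions have them, this clue can't decide.

Next, grow matched cultures on your two media, verify pigment production, and quantify both ketosynthase transcripts by RT-qPCR. A region that is alone in going up with the pigment is probably responsible.

To confirm, you can introduce an early stop in its ketosynthase or chain length factor, look for pigment loss on soy, and restore the gene to see whether the pigment returns. If the sugar genes and transcripts favor region 21, order your guides against 21.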